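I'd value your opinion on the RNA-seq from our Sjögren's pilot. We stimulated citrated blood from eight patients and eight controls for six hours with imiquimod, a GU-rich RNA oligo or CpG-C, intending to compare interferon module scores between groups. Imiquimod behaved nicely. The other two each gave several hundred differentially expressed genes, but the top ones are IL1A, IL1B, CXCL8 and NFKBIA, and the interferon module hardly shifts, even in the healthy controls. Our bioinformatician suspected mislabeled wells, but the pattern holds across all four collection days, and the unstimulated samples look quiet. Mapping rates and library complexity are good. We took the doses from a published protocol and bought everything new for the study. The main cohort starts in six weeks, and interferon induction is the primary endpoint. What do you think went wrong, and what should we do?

I suspect the assay format. In citrated blood at six hours, CpG-C and RNA oligos can induce mainly IL-1/NF-κB genes with little interferon, while small molecules like imiquimod still induce it. This varies between labs, so confirm it in yours. The cause is unsettled, but uncomplexed RNA degrades quickly in blood, while phosphorothioate oligos bind plasma proteins and can activate complement. Citrate may contribute, and endotoxin is worth excluding. Mislabeling is unlikely.

- This week, test both stocks for endotoxin, and check whether the published protocol used PBMCs or a carrier.
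- In three healthy donors, compare citrated blood, hirudin blood and PBMCs, reading IFIT1, RSAD2 and IL1B by qPCR at 6 and 20 hours. Oligo-induced interferon in PBMCs but not citrated blood would implicate the format.
- Include imiquimod, 1 to 5 µM CpG-C, RNA with and without DOTAP, carrier alone and inactive control oligos. Inflammation from the last two would indicate a nonspecific effect.

Plan on imiquimod as your primary stimulus, and move TLR9 to fresh PBMCs unless interferon is reliably restored in blood by week three. Analyze baseline scores too, since high resting interferon in Sjögren's compresses fold changes.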